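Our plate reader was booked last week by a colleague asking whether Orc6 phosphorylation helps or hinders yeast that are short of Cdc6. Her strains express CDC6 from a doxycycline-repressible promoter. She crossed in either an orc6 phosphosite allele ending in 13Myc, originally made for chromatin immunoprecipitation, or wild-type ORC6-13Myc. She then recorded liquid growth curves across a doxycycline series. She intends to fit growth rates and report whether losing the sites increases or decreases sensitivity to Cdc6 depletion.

The detail that matters is the 13Myc tag on the mutant Orc6. Her curves measure what the substitutions do in a fusion protein, and the direction could differ in the native protein. For example, net1-6cdk-TEV-9Myc reportedly makes mitotic exit mutants sicker, although net1-6cdk without the tag improves their growth. Using a repressible promoter and a plate reader does not remove that possibility.

Her ORC6-13Myc control looks well matched, but it carries the tag on an otherwise normal protein. An effect requiring both changes would be absent from that control and would be credited to the lost sites. She should make the untagged allele before drawing a conclusion.

1. Use the existing mutant as a PCR template, copying the substituted region without the tag.
2. Insert a counterselectable cassette into one ORC6 copy in a wild-type diploid, since the gene is essential. Replace it scarlessly with the mutant fragment.
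3. Sporulate and sequence the complete gene in a haploid. Recombination may bring in only some sites, so check each one and the natural stop codon.
4. Cross to the repressible CDC6 strain, germinate without doxycycline, and track the unmarked allele by PCR or sequencing.
5. Confirm that siblings with repressible CDC6 alone still respond to doxycycline.
6. Grow several independent double mutants alongside single-mutant and wild-type siblings, from equal starting densities. Use doses on both sides of the growth limit so that harm and rescue are both detectable.
7. Divide each growth rate by that strain's rate without doxycycline, and compare the dose responses.

The precedent involves just one allele, is partly unpublished and lacks a reported tagged wild-type comparison. Her tag may prove harmless, which she can test by running wild-type and mutant Orc6, each tagged and untagged, on one plate. If the answers differ, her conclusion about the substitutions should come from the untagged pair.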